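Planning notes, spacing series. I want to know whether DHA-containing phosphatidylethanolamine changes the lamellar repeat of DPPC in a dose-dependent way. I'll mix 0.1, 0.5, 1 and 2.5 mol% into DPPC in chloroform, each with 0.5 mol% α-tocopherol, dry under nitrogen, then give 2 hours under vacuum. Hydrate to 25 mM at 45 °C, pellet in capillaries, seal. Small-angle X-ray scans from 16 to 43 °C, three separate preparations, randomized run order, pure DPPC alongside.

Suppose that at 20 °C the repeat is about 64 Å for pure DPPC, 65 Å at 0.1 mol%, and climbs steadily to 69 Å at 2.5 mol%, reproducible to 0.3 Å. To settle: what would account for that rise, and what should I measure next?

The lamellar repeat is the sum of bilayer thickness and the water gap, so a rise can come from either. At 0.3 Å reproducibility, the trend is well outside the scatter.

Tocopherol deserves consideration because it enters the bilayer and is absent from the pure DPPC reference. It could account for some or all of the first 1 Å step, where it outnumbers the DHA lipid fivefold. However, it stays at 0.5 mol% throughout the series. If the DHA lipid did nothing, all four mixtures would sit near 65 Å, so tocopherol alone cannot explain the further 4 Å.

Direct thickening by the added molecules is implausible, since a 4 Å rise from 2.5 mol% would require them to be impossibly long. The change must be collective. DPPC gel chains tilt by about 32°, and complete straightening could add roughly 6 Å, but that demands a large rearrangement from little additive. Alternatively, packing defects or ripple-like corrugation could hold the bilayers farther apart, and a few ångströms of extra water costs little energy.

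Trace charge from fatty acid impurities or degradation could also widen the gap in proportion to dose, particularly in unsalted water. Protected handling makes this less likely, and such swelling would largely collapse in about 100 mM NaCl.

The rise from 65 to 69 Å is therefore a real dose-dependent effect of the added lipid, most likely through disturbed gel packing and a wider water gap, although spacing alone cannot establish that division. The next measurement should collect four or more lamellar orders for electron density profiles, alongside wide-angle scattering. Constant headgroup separation would indicate extra water, while increased separation with a more symmetric chain peak would indicate reduced tilt. Include DPPC with tocopherol alone as the true zero, add one salt comparison, and inspect the patterns for ripple reflections.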